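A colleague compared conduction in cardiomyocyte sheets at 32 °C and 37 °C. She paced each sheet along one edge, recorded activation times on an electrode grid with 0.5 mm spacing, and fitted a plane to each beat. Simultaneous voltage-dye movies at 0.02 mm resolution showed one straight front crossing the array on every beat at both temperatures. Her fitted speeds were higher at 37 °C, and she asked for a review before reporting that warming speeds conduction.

Her reading is sound. A coarse grid inflates speed when fronts bend or break up between electrodes, because differently oriented arrival-time gradients partly cancel. If that happens more in one condition, the ranking can reverse, and one would test for it by downsampling finer recordings. Here, her movies already resolve the space between electrodes and show straight fronts at both temperatures, so there are no competing directions to average. She should keep the fit T = ax + by + c, calculate speed as 1/√(a² + b²), and report the comparison across sheets as planned.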